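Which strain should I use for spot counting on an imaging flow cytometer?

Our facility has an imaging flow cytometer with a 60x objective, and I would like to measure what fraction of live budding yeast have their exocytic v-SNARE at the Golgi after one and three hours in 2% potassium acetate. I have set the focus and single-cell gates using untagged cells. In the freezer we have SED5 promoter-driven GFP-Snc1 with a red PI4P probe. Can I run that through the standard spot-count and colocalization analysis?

Make a GFP-Snc2 strain with Drs2-3xmCherry before you book the instrument. With that promoter, Snc1 gives diffuse fluorescence in all but a few percent of starved cells, whereas Snc2 remains concentrated in bright spots. Your red probe has a separate weakness, since it comes off the Golgi when starvation reduces PI4P. The software would call most cells negative even though the compartment is still there, and collecting more events would only make that wrong answer more precise.

Here is how I would set it up.

1. Edit the chromosomal SNC2 gene so that the SED5 promoter drives it with a single N-terminal GFP. Adding more GFP copies to Snc1 will not recover its spots.
2. Attach three mCherry copies to the C-terminus of Drs2. As an integral protein of the trans-Golgi network, it cannot detach the way a lipid probe does. Tlg2 tagged at its N-terminus is another option. Keep Snc2 green, as it is dim with mCherry.
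3. Run untagged and single-color controls for thresholds and compensation, followed by growing cells. On a microscope, these should have a handful of Drs2 puncta and largely internal Snc2, though the cytometer may merge or miss some spots.
4. Run both starvation samples in acetate, and add an earlier one if possible. Make sure your masks accept one to three enlarged foci.
5. Report the spot-positive fraction for each color first. Then score colocalization among double-positive cells.
6. Check an aliquot by confocal microscopy, taking complete stacks at roughly ten-second intervals. Cytometer snapshots cannot follow changing overlap, and you need to verify that Snc2 and Drs2 coincide, since that expectation comes from each overlapping with Tlg2.

Run your Snc1 strain alongside, because this behavior is documented in only one genetic background and its cause is unknown. Repeat the comparison if you change the promoter or stress. A lack of Snc1 spots does not mean that the protein has stopped working.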